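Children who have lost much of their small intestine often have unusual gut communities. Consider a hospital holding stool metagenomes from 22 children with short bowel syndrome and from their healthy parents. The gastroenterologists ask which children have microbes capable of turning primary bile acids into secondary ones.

Most analysts would search for the bai operon and accept any sample containing most of its genes. Yet baiA, baiB, baiCD, baiF and baiH can supply that majority where secondary bile acids are nearly absent, probably through related enzymes in nonproducers.

A better decision centers on baiE. Tabulate each gene separately. A child is positive when baiE occurs with baiG or baiI, and the five common genes should then be present too. A child lacking baiE, baiG and baiI is negative. Other patterns need alignment review, with baiE settling any forced choice, because some producers lack baiG or baiI.

Negatives are only as good as the depth and references. Most human gut baiE can come from uncultured Oscillospiraceae, so include CAG:103 and UBA11811 alongside Clostridium scindens, Dorea AM58-8, Eubacterium c-25 and decoy homologs. Begin with two independent fragments matching at 80% over 30 residues. Lower cutoffs cannot replace this breadth, as distant baiE-like genes exist outside complete operons.

Expect most parents to be positive, but question near-universal positivity in the children. The scheme lacks independent validation, so confirm a subset by fecal bile acid measurement.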